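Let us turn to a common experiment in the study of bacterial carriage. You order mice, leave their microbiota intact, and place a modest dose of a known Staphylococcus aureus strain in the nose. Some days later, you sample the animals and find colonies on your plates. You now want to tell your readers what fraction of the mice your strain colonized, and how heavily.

Most people count the colonies, confirm the species and accept a matching multilocus sequence type. But that typing reads just seven conserved genes, and purchased mice may bring S. aureus of the very same type. Their residents can even be ST8, like USA300. Those residents may also shut your strain out. You could announce that every animal was colonized when your strain took hold in none.

So start before you inoculate. Culture the nose and feces of the live animals, and bank what grows. Do this for every shipment, since last month's clean delivery cannot vouch for today's. Remove cages with carriers, or house and analyze them as their own group. A dose that fails in them might work in noncarriers. Screening is imperfect, so also keep sham-inoculated shipment mates in their own cages and check that they remain negative.

Next comes the step on which your claim depends: type more finely. Sequence the spa repeats of several colonies from each mouse, together with your stock and the banked residents, and check that the assay tells those two apart. A mismatch points to another strain, and mismatches grouped by cage or delivery suggest prior carriage. A match supports your claim, but if residents share that type, or you have no baseline, you need whole genomes or a validated strain-specific marker.

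How many colonies should you pick? The chance that n random picks overlook a strain at frequency f is (1 − f)^n. Fourteen give you about a 95% chance of finding a strain that makes up one fifth of the population. Selective plates can reach lower, once you show that residents cannot grow on them.

Finally, report the share of mice with confirmed inoculum, and estimate burden as total CFU times the matching fraction. With sequence type alone, say that the origin is unconfirmed.

These safeguards are reasoned rather than validated. The evidence is incidental and from one facility, and exclusion was inferred. Your own arrival cultures will tell you whether your mice are affected.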